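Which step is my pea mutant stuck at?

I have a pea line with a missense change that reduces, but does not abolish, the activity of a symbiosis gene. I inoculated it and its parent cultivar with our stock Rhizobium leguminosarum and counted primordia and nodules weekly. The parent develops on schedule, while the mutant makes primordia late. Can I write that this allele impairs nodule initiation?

Best answer: Normally you would repeat the counts and accept a reproducible lag, but repeats only describe that pairing. A mediocre bacterial partner can exaggerate a weak allele's early defect while the parent looks normal.

Inoculate both lines in parallel with your stock and a highly compatible strain, at equal density. To find one, rank candidates by parental shoot dry weight under low nitrogen. Count primordia, white nodules and pink nodules, then test whether the mutant-parent gap changes between strains. Claim impaired initiation if both show it. The evidence comes from one Medicago allele, so pea needs this check.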